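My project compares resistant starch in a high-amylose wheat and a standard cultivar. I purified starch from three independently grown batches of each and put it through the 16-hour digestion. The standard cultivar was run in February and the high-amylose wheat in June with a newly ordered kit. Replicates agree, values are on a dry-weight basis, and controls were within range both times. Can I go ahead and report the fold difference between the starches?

Yes, report the ratio with its confidence interval. Take natural logs of the batch values, calculate the difference in means with a Welch interval, and exponentiate.

A new kit is a concern with wheat wholemeal, where a different pancreatic α-amylase lot can double readings without disturbing controls, and can shift flours unequally enough to alter side-by-side ratios. You digested purified starch, which appears unaffected. The evidence for that is modest, and rerunning one February starch would check it if you wished. Note the lots in your methods and describe the result as applying to isolated starch.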